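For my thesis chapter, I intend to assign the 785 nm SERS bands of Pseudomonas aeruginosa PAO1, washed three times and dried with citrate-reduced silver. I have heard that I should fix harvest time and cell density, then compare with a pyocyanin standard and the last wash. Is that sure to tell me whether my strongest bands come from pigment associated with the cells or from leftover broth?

Yes, it makes that distinction, though it cannot locate the pigment inside the cells.

Write the spectrum approximately as

S = B + W + a(t, n)P + b(t, n)N,

where B is colloid background, W is material in the wash liquid, P is cell-associated pyocyanin, N is the nucleobase pattern, t is harvest time and n is density.

Washing reduces W but does not guarantee a small a. For PAO1, the pyocyanin term dominates at 6 hours and is insignificant at 3 and 24. The 24-hour broth is blue-green, so colour cannot estimate a either.

The weights depend on t and n, so hold both constant. Compare those three harvests on three separate days, each at OD 0.3, and keep the most consistent time.

Blank colloid gives B. Drying 60 µL of last wash, filtered at 0.22 µm, with 80 µL of colloid reveals B + W. Standards on your colloid supply P and N.

If the wash shows pyocyanin, wash further and remeasure. If the full pigment pattern appears only with cells, assign it as cell-associated pyocyanin.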